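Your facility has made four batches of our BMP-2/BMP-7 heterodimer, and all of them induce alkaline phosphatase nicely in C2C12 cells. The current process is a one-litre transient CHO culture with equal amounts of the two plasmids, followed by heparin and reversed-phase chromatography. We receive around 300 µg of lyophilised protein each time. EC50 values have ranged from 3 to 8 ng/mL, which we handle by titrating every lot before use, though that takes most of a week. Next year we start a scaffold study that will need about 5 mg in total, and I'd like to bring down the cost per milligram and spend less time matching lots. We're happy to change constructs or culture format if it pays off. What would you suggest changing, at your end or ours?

I'd make one lot for the whole study from a stable CHO pool, with a purification that selects for heterodimer. At today's yield, 5 mg would take about 17 litres.

Co-expression also produces both homodimers, which heparin and reversed phase may not fully remove. They are less potent, so varying proportions could explain your EC50 spread, though assay noise could too. First, compare all four lots on one plate and send us retained samples for a BMP-2 capture, BMP-7 detection ELISA.

If heterodimer content is low or variable, we should put His on one chain and Strep or FLAG on the other, then purify through both tags sequentially. Place them at the mature N-termini, after the furin sites, since C-terminal tags can impair activity, and check potency and scaffold release against current material. If tags are unacceptable, sequential chain-specific immunoaffinity is the costlier alternative. If the lots are already clean, keep the present purification.

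Allow roughly three months for the pool, with small trials of plasmid ratio (1:3, 1:1 and 3:1), furin co-expression and fed-batch culture. If yields disappoint, we can blend larger transient runs into one lot.

Order 7 to 8 mg to cover losses, in single-use vials. You can then titrate once, keep a reference standard at −80 °C and run only occasional stability checks.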